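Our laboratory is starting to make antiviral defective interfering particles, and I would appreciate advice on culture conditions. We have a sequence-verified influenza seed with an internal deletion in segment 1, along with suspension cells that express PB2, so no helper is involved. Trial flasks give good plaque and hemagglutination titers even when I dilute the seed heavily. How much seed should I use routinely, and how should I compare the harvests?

Start near 0.01 plaque-forming units per cell, and make the final choice by measured interference. Because your cells supply PB2, particles should grow, form plaques and agglutinate without the deleted segment. Heavy dilution means most early infections involve one particle, so those missing the segment probably multiply without regaining it through co-infection. Titers can stay normal while suppression weakens more than tenfold.

1. Set up cultures at 0.1, 0.01, 0.001 and 0.0001. Harvest each at its own plaque titer peak, since activity decays afterward.
2. Measure the interfering RNA in released particles by RT-qPCR, with one primer spanning the deletion junction. Measure segments 5 and 8 as well.
3. Calculate junction copies divided by the mean of the two reference counts. Suspect segment loss if the references agree but this ratio drops. Run replicates, because qPCR and plaque assays can vary by nearly half.
4. Examine all segments by RT-PCR for new deletions. A clean gel does not prove that every particle carries your segment.
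5. Test each harvest in non-complementing cells, including a challenge multiplicity of 0.01 and a challenge-only control. A heavy challenge can make good and poor batches look alike. Count released virus by plaques on non-complementing cells, because hemagglutination includes defective progeny.
6. Choose the condition with the best suppression, supported by both RNA content and plaque titer. Abundant RNA alone is insufficient, as the heaviest inoculum can give plenty of it with lower potency. Repeat the checks after any change of seed or scale.

The supporting evidence is limited to one construct and cell line, and segment loss is inferred from bulk RNA. You may find that 0.001 works equally well, so compare independent preparations. Also remember that MDCK assays with trypsin largely miss interferon-mediated protection, which may matter in animals.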